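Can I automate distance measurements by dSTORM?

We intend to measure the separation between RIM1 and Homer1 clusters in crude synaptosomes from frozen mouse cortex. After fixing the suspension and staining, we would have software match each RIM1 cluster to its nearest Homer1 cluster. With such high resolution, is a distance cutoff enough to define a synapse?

Best answer: Your distances will come from any two labeled structures lying close together, including unrelated particles stuck to one another. Better resolution locates them precisely without proving that they were partners in the brain.

Formaldehyde adds such clumps even when used briefly, cold and with a quench. Ethylene glycol bis(succinimidyl succinate), known as EGS, adds none that are apparent and permits super-resolution imaging, though the clumping difference has been seen rather than measured. Use it at 2–2.5 mM in PBS for 10 minutes, followed by 50 mM glycine, pH 7.0, for 30 minutes at 4°C. Allow an hour for capture on positively charged glass.

Keep spins and delays down, since unfixed material aggregates as well. Pelleting two differently dyed portions together in PBS leaves roughly a tenth of flow cytometry events with both colors, and that misses same-color aggregates. The rate on your coverslips is unknown, and neither sparse plating nor an unfixed control will supply it. Mix dyed portions before processing, and if two-color objects turn up, shorten the handling and recheck before running the matching software.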